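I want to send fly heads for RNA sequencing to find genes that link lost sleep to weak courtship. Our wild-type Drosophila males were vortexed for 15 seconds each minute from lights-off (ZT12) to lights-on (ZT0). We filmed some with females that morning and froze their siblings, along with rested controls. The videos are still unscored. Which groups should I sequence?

A quick shaken-versus-rested gene list could reflect mechanical stress in males that court normally. Score the videos first, because ZT12-ZT0 shaking usually spares morning courtship. Twelve hours at ZT16-ZT4 lowers it, and 16 hours impairs it severely.

Collect three new groups at ZT4: undisturbed, shaken from ZT12 at 15 seconds per minute, and shaken from ZT20 at 30 seconds per minute. Both treatments deliver four hours of shaking, so poorer courtship after the longer one implicates prolonged sleep loss. Evidence across strains is lacking, so confirm that difference, then sequence all three and prioritize genes distinguishing the 16-hour group.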